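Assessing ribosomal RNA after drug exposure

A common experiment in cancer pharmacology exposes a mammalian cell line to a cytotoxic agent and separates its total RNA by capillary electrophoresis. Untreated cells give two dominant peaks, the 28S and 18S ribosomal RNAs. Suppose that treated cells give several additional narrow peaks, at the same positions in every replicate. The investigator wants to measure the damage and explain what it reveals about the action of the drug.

Such peaks call for a Mycoplasma test before any explanation. In clean cells, chemotherapy typically produces diffuse fragments between 28S and 18S and below 18S. Infection can replace this smear with discrete bands that resemble targeted cleavage. Replication offers no protection, because cultures from one stock share its infection, and infected controls can yield intact RNA.

1. Test the cultures used in the experiment by Mycoplasma PCR. Meanwhile, describe the peaks as possibly caused by contamination.

2. If they test positive, repeat with clean cells, or cure and retest them first. A change to diffuse fragments implicates infection. Investigate specific cleavage only if the bands persist in clean cells, as they may during apoptosis or antiviral responses. Evidence for the infection effect is narrow, so this repeat is how you establish it in your line.

3. Extract a dose and time series alongside untreated controls. For doxorubicin, start with 1–10 µM for 24–72 hours. Smearing that grows with exposure while controls remain intact argues against poor handling.

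4. Calculate the RNA disruption index: total abnormal peak area / (28S area + 18S area). Include diffuse signal, keep boundaries constant, and normalize to matched controls. Published values use a proprietary algorithm and may differ.

5. Select doses that leave more than about 5 ng/µL of RNA. Report unscorable, degraded samples, since omitting them understates the effect.

6. Check fragment origin on a northern blot probed for both ends of 28S. Bacterial rRNAs, near 1.5 and 2.9 kilobases, can mimic fragments. A host origin still does not exclude an effect of infection.

7. Confirm death through counts below pretreatment numbers, failed regrowth without drug, and increased sub-G1 DNA.

Report disruption in clean cultures as associated with cell death, without assigning a nuclease or pathway. A low index does not prove survival, since taxanes, for example, can kill with modest disruption.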